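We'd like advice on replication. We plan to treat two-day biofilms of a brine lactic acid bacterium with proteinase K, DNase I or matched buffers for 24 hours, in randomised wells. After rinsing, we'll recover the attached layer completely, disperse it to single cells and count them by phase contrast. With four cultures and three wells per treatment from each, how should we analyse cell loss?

Plate position shouldn't bias you, as the wells are randomised. Digesting a sample before measuring it does raise the question of whether the signal per cell changes, since that can pass for a change in quantity. With crystal violet, protease or periodate can darken these biofilms, possibly by loosening cells without removing them, while DNase can lighten them even in salty medium, suggesting a DNA scaffold.

That ambiguity needs a dye whose uptake can vary, and you have none. A loosened cell counts once, just like a tightly packed one.

Analyse the counts in the ordinary way. Average the three wells, divide by the same culture's buffer control, and take logarithms. Report each enzyme's mean and confidence interval with n = 4, and read a lower count as fewer attached cells.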